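Counting a bacterial inoculant in irradiated soil

When measuring bacterial growth in gamma-irradiated soil, expect that a high dose may leave the soil unsterile. Partly dried, sieved agricultural soil in sealed bags can still hold viable *Deinococcus* after separate rounds of about 25 and 42 kGy. This rests on bench experience with one soil, and the outcome is not established for other soils, other moisture levels or a single dose of 50 kGy or more.

Radiation resistance is a possible explanation, but it has not been shown to be the cause. Whatever their origin, other organisms that form colonies on nonselective plates make the total an overestimate of the recoverable inoculant. Whether survivors multiply during an assay, and how much they add to counts, is not established.

A workable treatment for soil that remains unsterile is to autoclave it in its final vessel within a few days before inoculation. Put the equivalent of 40 g of dry soil in a 500 mL screw-capped glass bottle, loosen the cap and autoclave it once at 123°C and 17 psig for 20 minutes, treating all bottles alike. This is not proven to ensure sterility, so the check below applies to autoclaved soil too.

The following setup works for *Sinorhizobium meliloti*. Once the soil is cool, add 1 mL of washed cells at about 2 × 10^5 colony-forming units (CFU) per mL, then sterile water to bring the contents to 50 g. This gives 20% water by total weight and about 4 × 10^3 CFU per gram of moist soil. Incubate in the dark at about 22°C, replacing lost water every one to two weeks. To count, vortex about 0.6 g of soil in 1 mL of 0.85% NaCl, spin for one minute at 60 × g, then dilute the supernatant and plate it on LB agar.

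To check sterility, incubate rewetted, uninoculated soil under assay conditions. Plate on the counting medium at the start, middle and end, keeping plates for at least a week. If they stay blank, use nonselective counts and report the detection limit. If colonies appear, autoclave and retest, or count on a selective medium on which control soil yields nothing.

If you cannot run the check, autoclave the irradiated soil in its final vessels and identify representatives of each colony type before attributing the counts to your inoculant.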